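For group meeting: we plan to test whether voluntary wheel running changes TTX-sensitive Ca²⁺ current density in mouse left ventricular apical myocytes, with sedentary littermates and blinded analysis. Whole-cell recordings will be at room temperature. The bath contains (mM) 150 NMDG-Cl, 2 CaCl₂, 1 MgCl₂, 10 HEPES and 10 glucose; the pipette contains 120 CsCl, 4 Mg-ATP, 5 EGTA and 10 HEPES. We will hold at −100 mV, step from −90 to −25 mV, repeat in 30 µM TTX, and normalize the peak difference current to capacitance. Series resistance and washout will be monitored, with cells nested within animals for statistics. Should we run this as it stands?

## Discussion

Holding at −100 mV should make cardiac sodium channels available, and 30 µM TTX should block most of them. L-type current may begin to appear near −25 mV, but subtraction removes it if it is stable, and washout will expose rundown. Citrate in some TTX preparations binds a little calcium, though I would expect a modest effect at the voltages where L-type channels remain shut. Blinding and nesting look sound.

That leaves the identity of the difference current, because TTX removes everything flowing through the channel. Outside, NMDG is effectively impermeant, leaving 2 mM calcium to carry a small inward current. Inside, cesium is there to suppress potassium currents, but it is also slightly permeant through sodium channels. Ordinarily that hardly matters. Here there is 120 mM inside, none outside, and no sodium current to dwarf it. Any cesium flux must be outward at every test voltage, and cesium is sixty times more concentrated than the calcium you want to measure.

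I would therefore expect the difference current to be calcium entry minus cesium exit, with growing cancellation, and possibly reversal, as you depolarize. Both components would share gating, TTX block and recovery, so your quality checks would pass. If running changed only channel number, the relative change might survive, but the calcium current density would still be underestimated, and a gating shift could look like a change in density. I am fairly confident about the direction of this bias, though less sure of its size.

I would not run it unchanged. Replace the pipette CsCl with NMDG-Cl, and adjust the pH without cesium or sodium hydroxide. Before committing the exercise cohort, confirm in a few myocytes that the TTX-sensitive current disappears when magnesium replaces bath calcium, with no outward transient remaining. Then run the comparison as designed.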